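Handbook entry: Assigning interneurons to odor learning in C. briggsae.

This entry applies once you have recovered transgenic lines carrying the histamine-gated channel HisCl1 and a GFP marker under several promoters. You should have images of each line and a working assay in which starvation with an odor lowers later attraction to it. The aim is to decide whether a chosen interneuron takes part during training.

1. Score expression cell by cell, and keep a line that reliably labels your candidate plus other neurons. The most selective line can give a false negative, probably because unsilenced cells compensate.

2. Train with and without odor, each with and without histamine, then wash and test drug-free. An odor-by-histamine interaction indicates a learning defect, provided that untreated animals learn and histamine alone spares attraction.

3. If the broad line is defective, remove HisCl1 from the candidate. Inject equal concentrations of sense and antisense plasmids driven by a second, overlapping promoter. This step matters most, because recovered learning on histamine ties the effect to the spared cell.

4. Aim the same knockdown at GFP. Only the intended cell should dim, since spreading RNA would spare others too.

5. Compare selective lines. If they learn normally despite a successful rescue in step 3, report a probably redundant role, noting that they may simply silence weakly.

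This approach rests on limited C. elegans work, so confirm that both silencing and knockdown function in your species.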